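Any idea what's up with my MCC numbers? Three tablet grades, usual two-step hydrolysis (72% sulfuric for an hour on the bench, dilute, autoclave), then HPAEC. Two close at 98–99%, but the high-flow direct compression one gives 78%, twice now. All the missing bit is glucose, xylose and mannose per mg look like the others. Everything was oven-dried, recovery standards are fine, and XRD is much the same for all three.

My best bet is incomplete dissolution in the 72% acid. High-flow grades have coarse, agglomerated particles, whose cores can escape an hour's swelling without looking any different by XRD. The autoclave step then releases the accessible xylose and mannose but barely touches leftover cellulose. A co-processed filler would lower all three sugars.

Filter or spin a hydrolysate and look for white residue. Washed and dried, it should be roughly a fifth of your starting weight.

Next time, ball-mill and dry the powder, then swell for four hours at room temperature, working it with a glass rod until no grains or gel lumps remain. The best time isn't established, so run one and four hours alongside a good grade. Glucose should rise while xylose and mannose hold steady. Falling xylose means degradation, which is likelier in a 30 °C bath.

If it's still low, collect the residue and repeat both steps on it, adding that glucose to your total. If several percent remain missing, check lignin and extractives and report the shortfall.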